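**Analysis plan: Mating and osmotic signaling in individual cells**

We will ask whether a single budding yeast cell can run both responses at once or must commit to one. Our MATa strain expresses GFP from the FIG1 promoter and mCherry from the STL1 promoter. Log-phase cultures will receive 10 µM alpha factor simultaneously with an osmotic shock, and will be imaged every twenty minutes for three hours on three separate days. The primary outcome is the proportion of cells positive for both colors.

The shock will be 0.75 M KCl. With pheromone, 1 M sorbitol can kill about a third of cells in two hours, against several percent for KCl, and dead cells can appear red-only, falsely suggesting commitment to one pathway.

Because losses may vary by strain, we will stain combined-treatment and control samples with 0.01% methylene blue at zero, two and three hours, reporting blue cells over total cells. Dead cells will be excluded by a reporter-independent criterion, and the outcome will be double-positive living cells divided by all living cells.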